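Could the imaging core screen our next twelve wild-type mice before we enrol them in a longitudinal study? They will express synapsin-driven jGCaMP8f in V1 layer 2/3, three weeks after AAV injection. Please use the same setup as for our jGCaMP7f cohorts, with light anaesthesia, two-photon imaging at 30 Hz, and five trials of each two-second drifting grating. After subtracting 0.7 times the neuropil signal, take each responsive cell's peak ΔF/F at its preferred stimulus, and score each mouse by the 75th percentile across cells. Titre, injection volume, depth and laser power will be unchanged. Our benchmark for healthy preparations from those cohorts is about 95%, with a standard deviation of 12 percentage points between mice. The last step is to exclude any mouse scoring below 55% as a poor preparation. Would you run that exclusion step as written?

The 55% cutoff lies about 3.3 standard deviations below the benchmark, so a healthy jGCaMP7f mouse would almost never fail it. Unchanged titre, volume, depth and laser power remove several reasons for scores to drift, and the anaesthesia and neuropil coefficient match the earlier cohorts. Taking peaks from only five trials introduces some upward bias from noise, but the benchmark contains a similar bias.

The indicator, however, has changed, and ΔF/F is a property of the sensor as well as of the tissue. jGCaMP8f rises and decays considerably faster than jGCaMP7f. Sampling at 30 Hz may clip its briefest peaks, though repeated firing during a two-second grating should keep that loss modest. The larger issue is summation. With a slower sensor, fluorescence from successive spikes accumulates through the stimulus, whereas a faster one falls back further between them. Better detection of single spikes therefore does not guarantee a larger response to a sustained train. Resting brightness and saturation also differ between sensors and enter the ratio directly. Healthy jGCaMP8f mice could well score lower, by an amount the old cohorts cannot supply.

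For illustration, if healthy scores fell to two thirds of the benchmark with proportional spread, they would average 63% with a standard deviation of 8 points, and about two of twelve good mice would be rejected. At half the benchmark, most would be. The survivors would also be selected for unusually large responses, so regression towards the mean could later appear as a decline in the longitudinal study. The size of the shift is uncertain, but nothing provided shows that 55% still marks a poor preparation.

The imaging can go ahead, but the exclusion step should not be run as written. All twelve mice should be scored and a jGCaMP8f reference established from those with clear windows, nuclear-excluded fluorescence and reliable visual responses, judged without sight of the scores. Until that provisional reference exists, no mouse should be removed on amplitude alone.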